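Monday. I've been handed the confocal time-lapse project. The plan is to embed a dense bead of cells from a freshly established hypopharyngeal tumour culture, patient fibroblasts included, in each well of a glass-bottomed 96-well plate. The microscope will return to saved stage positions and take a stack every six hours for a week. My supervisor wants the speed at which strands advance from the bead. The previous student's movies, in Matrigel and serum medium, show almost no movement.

I should embed in straight 4 mg/mL Matrigel and get the cells moving with a 1:1 mix of complete Endothelial Cell Growth Medium 2 and fibroblast-conditioned medium. Collagen I is tempting, but these fibroblasts would tug on it and could wreck the gel by about day five. My tracks would then include matrix movement, and the bead might leave the saved volume altogether.

First I need the conditioned half. I'll take the tumour fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum, spin and filter their medium at 0.22 µm, and put a single batch away at −80°C.

Surface seeding would grow faster, but I need embedded cells. That means a 30 µL base, a two-hour wait, then 10 µL of fresh gel with 5,000 cells in 5 µL injected centrally before it solidifies.

The recipe has had little testing, so I'll rehearse a full week on our glass plates. If the gel stays put, fibroblasts stay off the bottom, and E-cadherin and vimentin staining shows both populations, I'll book the microscope.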